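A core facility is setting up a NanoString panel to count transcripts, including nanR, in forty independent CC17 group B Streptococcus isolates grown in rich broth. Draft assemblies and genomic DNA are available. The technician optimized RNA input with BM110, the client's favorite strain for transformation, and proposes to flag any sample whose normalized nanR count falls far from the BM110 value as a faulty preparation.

**1. Is BM110 a sound basis for that rule?**

No. The rule could reject most of the good samples. Roughly 90% of CC17 isolates carry SagCOH1II, a restriction-modification system that cuts incoming DNA and methylates a site just upstream of nanR, increasing transcription. BM110 lacks it, so it transforms easily and expresses nanR like a mutant with the system deleted. Clonality offers no protection, because it describes the core genome, whereas such systems often travel on mobile elements. The expected number of carriers is n × p, so about 40 × 0.9 = 36 isolates should exceed BM110.

**2. What should the technician do before running the collection?**

First, compare the restriction-modification genes of BM110 with those of the lineage, counting only intact coding sequences. Next, classify all forty isolates from their assemblies or by PCR. Confirm activity with an enzyme blocked by the system's methylation, which should cut noncarrier DNA and spare carrier DNA. Locate the recognition motif immediately upstream of nanR, using methylation-aware sequencing if its modification needs confirming.

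Then predict high counts for carriers and BM110-like counts for the rest. Because this gives only a direction, run an RNA dilution series from one carrier and one noncarrier, and choose an input that keeps both within the instrument's linear range.

**3. How should the counts be interpreted?**

Include both controls in every run and compare normalized counts by carrier status, with each isolate as one replicate. Noncarriers should sit near BM110. If they do not, look for another cause. Evidence from naturally negative CC17 isolates is sparse, so this check matters.

Do not extend the prediction to the whole panel. In rich broth, the known effect outside the system's own operon is confined to nanR, and a nearby motif alone does not show that another gene responds.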